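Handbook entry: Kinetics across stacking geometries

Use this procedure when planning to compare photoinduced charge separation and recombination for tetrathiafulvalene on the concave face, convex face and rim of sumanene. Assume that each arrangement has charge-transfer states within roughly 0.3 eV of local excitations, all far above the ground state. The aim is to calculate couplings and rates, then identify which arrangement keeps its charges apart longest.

1. Compute two-state fragment charge difference couplings as a baseline. For recombination, these can exceed multistate values a hundredfold, even when separation agrees.

2. Check every geometry, since laboratories obtain differing results. Diagonalize the donor-minus-acceptor charge matrix over the ground and all low-lying states, transform the Hamiltonian, and rediagonalize within neutral and charge-transfer blocks. Interblock elements are the multistate couplings.

3. Add a few states to test stability.

4. Whatever causes a disagreement, and whichever scheme errs, report both rankings and work from the multistate one first.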